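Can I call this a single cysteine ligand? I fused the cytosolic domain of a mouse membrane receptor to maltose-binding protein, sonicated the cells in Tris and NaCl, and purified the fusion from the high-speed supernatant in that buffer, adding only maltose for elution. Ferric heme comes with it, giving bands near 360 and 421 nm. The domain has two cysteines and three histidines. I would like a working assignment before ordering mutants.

Best answer: Yes. Those bands suggest one cysteine thiolate with a nitrogen donor opposite it, plausibly one of your histidines.

Such a count can be too low when a protein has been extracted from membranes. Detergent can displace a ligand while leaving heme bound, so those samples need comparing in two detergents before an assignment. Your domain came from the soluble fraction and has only met Tris, salt and maltose. There is no detergent to have disturbed it, so read the spectrum as it stands.

Replace each cysteine and histidine with alanine individually, purify the variants alongside the wild type, and scan against elution buffer. Watch the positions and shapes of the bands, because a mutant that has lost a ligand may still carry heme. Check that heme and protein travel together on gel filtration, and confirm the thiolate by electron paramagnetic resonance. Your conclusion will apply to the isolated domain, which may differ from the whole receptor.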